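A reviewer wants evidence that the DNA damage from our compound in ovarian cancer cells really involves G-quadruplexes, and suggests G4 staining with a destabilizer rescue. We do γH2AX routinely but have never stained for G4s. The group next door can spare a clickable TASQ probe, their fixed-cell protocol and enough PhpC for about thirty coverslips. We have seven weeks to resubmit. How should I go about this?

I'd run one four-condition experiment three times, co-staining G4s and γH2AX: vehicle, compound, PhpC, and compound plus PhpC. Duplicate coverslips use twelve of your thirty, leaving six for a pilot, six for a pyridostatin rescue and six for etoposide with PhpC, where damage should persist.

- In weeks one and two, establish the stain without PhpC, using vehicle, pyridostatin (5 to 10 µM) and a no-probe control. Ask your neighbours to watch the first run, and click before adding antibodies.
- In week three, pilot PhpC at about 20 and 50 µM, added an hour before your compound and kept on. Use the lowest compound dose and shortest exposure giving clear γH2AX, since heavy damage is hard to rescue.
- In weeks four and five, run the repeats, leaving two weeks for mishaps and writing.

Use 24-well plates to save PhpC. Score nuclear G4 foci and γH2AX blind in at least 100 cells per condition at fixed settings, with statistics on experiment means. Check DAPI profiles or EdU in parallel, because fewer replicating cells can mimic rescue.

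In pre-extracted cells, PhpC alone may raise clickable TASQ counts and hide a rescue, so include it in the pilot. Compare the rise from vehicle to compound with the rise from PhpC alone to the combination.

If the compound raises both signals, and by less on the PhpC background in both fold change and added foci, you can say the data support G4 involvement. If TASQ isn't working by week two, switch to the BG4 antibody. If rescue is inconclusive, offer G4 and γH2AX colocalization plus a melting assay against duplex DNA.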